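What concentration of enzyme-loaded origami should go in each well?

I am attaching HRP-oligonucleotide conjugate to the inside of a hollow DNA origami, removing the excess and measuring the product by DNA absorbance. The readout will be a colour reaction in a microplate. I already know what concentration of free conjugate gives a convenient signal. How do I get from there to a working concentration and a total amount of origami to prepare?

Make a small batch and measure its activity against the free conjugate before you fix either number.

Using equal molarities is tempting, but absorbance includes empty structures, and an enclosed enzyme may work at a different speed. Open tubes at pH 5 can give about a fifth of the free rate with oPD, and less with TMB, even with four capture strands. How much of that is due to vacancy is unknown. Well-loaded closed cages can instead raise turnover nearly tenfold with ABTS at pH 7.5. Labs get mixed results, for untested reasons, so assume neither outcome.

1. Provide several capture strands, even for one enzyme. Relying on one can cost about two thirds of the rate.

2. Take origami without capture strands through the same loading and purification. This reveals leftover free HRP, a little of which can dominate the colour.

3. Test loaded origami at roughly 0.1, 0.3, 1, 5, 10, 20 and 40 times your free concentration, in the intended substrate and buffer. Add empty origami that cannot capture enzyme to the free reference, and match pH, salts and solvent.

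4. From blank-corrected initial slopes across independent loadings, calculate r = (origami slope / origami concentration) / (free slope / free concentration).

5. Divide your reference concentration by r to get the working concentration. Do not correct for occupancy again, because r includes it.

6. Calculate pmol = nM × µL per well × wells / 1000. Add pilots and repeats, then divide by purification recovery to size the scaffold order.

7. Confirm the colour at your intended reading time.

If you must order first, consider a downside of five times the free concentration for oPD, or 10–20 times for TMB. The latter is an unmeasured allowance, and neither is a default. Extra substrate is unlikely to rescue a weak signal, since Michaelis constants shift moderately at most.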